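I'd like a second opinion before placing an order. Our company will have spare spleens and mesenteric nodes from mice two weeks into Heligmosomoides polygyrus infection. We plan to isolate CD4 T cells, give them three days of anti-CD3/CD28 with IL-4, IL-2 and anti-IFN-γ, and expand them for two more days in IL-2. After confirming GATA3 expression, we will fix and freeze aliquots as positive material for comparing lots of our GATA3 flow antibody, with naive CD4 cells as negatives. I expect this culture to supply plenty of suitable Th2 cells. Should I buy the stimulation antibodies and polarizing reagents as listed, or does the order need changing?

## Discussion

The listed reagents are a standard Th2 recipe, and two weeks of H. polygyrus infection should provide many GATA3 positive cells, especially in mesenteric nodes. The infection also expands regulatory T cells, but strong stimulation with added IL-2 and IL-4 should largely overcome their suppression. Previously activated effectors may die on restimulation, although the naive cells in the preparation should still polarize and expand.

Another question is what else arrives with the cells and acts during culture. The worm secretes a TGF-beta mimic, and TGF-beta signalling opposes GATA3 induction. However, adults live in the intestinal lumen, and washed lymphoid cells would bring no continuing source. Suppressive myeloid cells expand during infection too, but CD4 isolation removes most of them. The Th2 effectors themselves will release IL-4, which reinforces the intended outcome, and their IL-10 should matter little when stimulation comes from antibodies instead of antigen presenting cells. Rapidly growing blasts can exhaust their medium, which ordinary splitting during expansion handles.

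The intended use is also forgiving. Comparing antibody lots requires identical aliquots containing a clearly positive population, without requiring purity, cytokine production or antigen specificity. GATA3 will be confirmed before banking, so an unexpectedly weak culture would be caught. Naive CD4 cells express a little GATA3 and are really a low reference, but they should separate well from Th2 cells with the usual transcription factor fixation and permeabilization.

Nothing about these donors is likely to defeat the plan, and the culture can reasonably be expected to supply ample positive material. Buy the stimulation antibodies and polarizing reagents as listed.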